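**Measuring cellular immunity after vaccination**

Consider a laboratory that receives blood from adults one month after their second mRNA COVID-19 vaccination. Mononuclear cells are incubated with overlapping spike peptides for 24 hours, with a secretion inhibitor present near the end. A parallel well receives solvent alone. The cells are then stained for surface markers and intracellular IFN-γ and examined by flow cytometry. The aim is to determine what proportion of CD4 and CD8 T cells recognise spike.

By 24 hours, most IFN-γ producers may be bystanders: mucosal-associated invariant T (MAIT), γδ and NK cells triggered by IFN-γ from the true responders. Solvent subtraction misses them because their activation depends on the peptide response, and CD69 gating retains them because they upregulate CD69 too.

Therefore, select live, single CD3+ lymphocytes to remove NK cells, and exclude TCRγδ+ and Vα7.2+CD161-high cells before gating CD4 and CD8. Calculate each remaining subset's IFN-γ+ percentage and subtract the identically gated control. Alternatively, stop stimulation at about eight hours, before bystanders contribute appreciably.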